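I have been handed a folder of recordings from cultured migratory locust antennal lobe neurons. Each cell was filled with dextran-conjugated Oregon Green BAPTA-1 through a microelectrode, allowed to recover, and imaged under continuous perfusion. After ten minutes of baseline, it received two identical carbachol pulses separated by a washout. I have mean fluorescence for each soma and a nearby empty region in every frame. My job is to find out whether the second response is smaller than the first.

These traces arise when carbachol raises cytosolic calcium, which binds the indicator and brightens it. Comparing two pulses therefore assumes that the indicator stays in the cytosol between them.

With locust cultures, I would question that after bulk loading with an acetoxymethyl (AM) ester. These neurons rapidly sequester and expel several common AM dyes, so a shrinking signal can pass for desensitization. In that case I would start with Cal-520 AM and test early and late responses with the ionophore calcimycin.

But these cells received a dextran conjugate through an electrode. There was no ester to carry dye into organelles, and the bulky dextran is well retained in the cytosol. I have no reason to change the indicator, so I will analyze the recordings as usual.

I will subtract background frame by frame, take F₀ from the pretreatment baseline, and calculate ΔF/F = (F − F₀)/F₀. Each amplitude will be the peak minus the level just before that pulse. Then I will compare the two amplitudes within each cell and summarize the differences by culture preparation.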